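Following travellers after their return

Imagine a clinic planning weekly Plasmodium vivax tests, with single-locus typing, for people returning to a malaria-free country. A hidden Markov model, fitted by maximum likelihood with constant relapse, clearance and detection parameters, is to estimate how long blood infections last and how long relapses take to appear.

A related Bayesian model of hidden infection histories underestimates both times in simulated vivax cohorts typed at one locus. This design may or may not share the fault, which would exaggerate how rapidly infections end and recur. To decide, generate a few datasets from the fitted model on the clinic's schedule, at the estimated duration and, crucially, at about threefold that value. Refit with the same settings and compare both times with the truth. If both scenarios are recovered, report normally. If the answers are too small, offer the clinic's estimates as probable minimums.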